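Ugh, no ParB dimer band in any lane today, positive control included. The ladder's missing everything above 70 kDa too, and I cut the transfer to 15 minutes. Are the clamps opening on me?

Probably not. Open clamps can't remove ladder bands, so this points to the 15-minute transfer leaving the larger proteins, including your dimer, in the gel.

1. If you still have the gel, look for the upper prestained markers and stain it with Coomassie. Large proteins left behind would confirm it, as would a Ponceau stain that fades towards the top of the membrane. If the gel is still wet and unfixed, you can try transferring it again before staining.

2. Rerun the leftover samples with your previous transfer time. For a wet tank, 100 V for 60 to 90 minutes with cooling, or 30 V overnight in the cold, is typical. On a rapid system, use the high molecular weight programme.

3. If the top is still faint, use fresh buffer and check the stack for poor contact. Dropping methanol to 10% and adding about 0.02% SDS helps large proteins leave the gel.

BMOE cross-links are covalent, so your stored samples should be fine. Don't quantify anything from today's blot, and check that the upper markers have transferred before you block the next one. Only if the ladder comes back complete and the positive control still lacks a dimer would I suspect the cross-linking, starting with a fresh BMOE stock in dry DMSO.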